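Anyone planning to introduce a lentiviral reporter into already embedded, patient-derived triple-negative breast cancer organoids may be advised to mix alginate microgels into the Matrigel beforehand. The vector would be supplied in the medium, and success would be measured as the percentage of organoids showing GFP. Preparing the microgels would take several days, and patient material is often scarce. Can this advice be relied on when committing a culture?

Yes. For these organoids, the mixture raises labeling from almost nothing in set Matrigel to around nine organoids in ten. You do not need to spend material comparing gels.

1. Make microgels from 0.5 wt% alginate and 0.1 wt% calcium carbonate, gelled by adding pure acetic acid dropwise at 1:500 during overnight stirring at 1,000 rpm.
2. Reduce the particle size with 60 seconds of blending and a 100 µm strainer, then collect at 20,000g for 20 minutes.
3. Make them fit for cells with one night in medium plus 2 mM NaOH and another in HEPES- and bicarbonate-buffered medium. Spin them down again.
4. Embed in cold (4 °C) packed slurry and Matrigel at 1:1, then warm to 37 °C for 5–10 minutes. This step secures the yield, because undiluted Matrigel obstructs delivery.
5. Leave vector in the medium overnight, and titrate it for your stock.
6. Score individual cells if you need uniformity, since positive organoids can include unlabeled ones.
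7. Budget on 80–90% positive organoids. For 100 labeled at 50 per well, seed three wells.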